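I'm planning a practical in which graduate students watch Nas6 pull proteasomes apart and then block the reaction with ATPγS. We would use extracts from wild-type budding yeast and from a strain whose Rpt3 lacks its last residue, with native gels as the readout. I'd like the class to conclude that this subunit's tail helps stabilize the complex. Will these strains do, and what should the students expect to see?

Trimming one residue is the customary test of an HbYX tail, and its weakness is that a negative result cannot clear the whole motif. In budding yeast this matters for Rpt2, whose one-residue mutant can resist Nas6 even though deleting all three residues reveals dissociation. Your mutation is in Rpt3, where losing the last residue already gives a clear defect. You have no need for another strain.

Run the class as follows.

1. Make both extracts in 50 mM Tris-HCl pH 7.5, 5 mM MgCl2, 10% glycerol and 1 mM ATP, and match their total protein concentrations.
2. Have each group treat portions of each extract with 0, 0.1 and 1 μM Nas6, keeping incubation conditions identical.
3. Set up a protection tube that receives ATPγS first and 1 μM Nas6 afterward. Stress that order in the handout.
4. Set up a negative control with Rpn14 replacing Nas6. Don't substitute Hsm3, which takes apart even normal proteasomes.
5. Resolve the samples on 4% native gels and immunoblot for proteasome subunits. An activity stain makes a nice addition, but by itself it can understate how much is assembled.
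6. Ask students to compare every treated lane with the untreated lane from the same strain.

Wild type should stay largely intact. The mutant will show some free particles before anything is added, which is normal for Rpt3 and also occurs with the full motif deletion. Warn the students so that they don't blame their handling. Nas6 will then reduce the mutant's remaining 26S and increase its free particles. The Rpn14 lane should resemble the untreated one, and ATPγS will almost abolish the additional dissociation.

Go ahead with the strains you have, and let the class take that pattern as evidence that the Rpt3 tail stabilizes the junction between the particles.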